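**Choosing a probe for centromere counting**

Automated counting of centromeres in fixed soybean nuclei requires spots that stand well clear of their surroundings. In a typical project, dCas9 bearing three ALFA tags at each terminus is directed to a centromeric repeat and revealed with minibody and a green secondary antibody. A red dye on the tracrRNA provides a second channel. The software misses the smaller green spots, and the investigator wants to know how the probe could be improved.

In such images, red intensity reports how much complex is bound, whereas green also depends on how much antibody each complex recruits. Recruitment grows nearly in proportion to the total tag count between three and twelve. A probe with six tags in all thus has room for about a twofold improvement, and retaining short arrays to spare dCas9 forfeits that gain.

1. **Rebuild the probe.** Flank dCas9 with six ALFA tags on either side and place a histidine tag last. This is the decisive step. Twelve on either side overshoots, producing fainter labelling against a higher background. Conventional five-residue glycine-serine linkers go between the copies, but short linkers have no appreciable effect on intensity.
2. **Bind it.** Prepare parallel slides with equal concentrations of the existing and rebuilt probes, using Atto550 tracrRNA. Follow ordinary CRISPR-FISH through binding, washing, post-fixation and blocking.
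3. **Apply the first layer.** Dilute the minibody (anti-ALFA nanobody on rabbit Fc) 1:500 in 1% BSA/PBS. Leave it on for one hour at 37°C in a humid chamber, then rinse in three five-minute changes of PBS.
4. **Apply the second layer.** Use Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C. Wash, dehydrate, air-dry and mount in medium containing DAPI.
5. **Measure.** After confirming that the two colours mark the same spots, evaluate 25 to 50 nuclei per probe. Relative signal equals (green foci − green background) / (red foci − red background), where background is taken between the foci within each nucleus.
6. **Review the raw values.** Dividing by red corrects for differences between slides, but it also masks a loss of binding. Accept the probe only if its absolute brightness and background are satisfactory.

Antibody dilutions may need adjustment against a slide lacking guide. The expected gain has a narrow experimental basis, which makes the parallel slides worthwhile, and it should not be assumed for unique sequences or live imaging.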